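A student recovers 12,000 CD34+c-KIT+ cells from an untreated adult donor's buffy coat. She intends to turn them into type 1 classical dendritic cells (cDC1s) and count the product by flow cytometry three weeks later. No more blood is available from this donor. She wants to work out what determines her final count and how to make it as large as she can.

Cytokine pre-expansion followed by OP9/OP9-hDLL1 is conventional, but both stages can fail with non-mobilized progenitors. Output equals input × expansion × cDC1-like fraction. Input is fixed, so the feeders must provide both growth and Notch signaling. Hence, plate directly on irradiated human marrow mesenchymal stromal cells and OP9-hDLL1 (2,250:750 per 1,000 progenitors), with FLT3L, SCF, TPO, GM-CSF, IL-7 and M-CSF. Expansion rises roughly tenfold, to about 100, and the fraction rises too. Her input thus gives around a million total cells. Findings across laboratories conflict, so she should verify both factors against OP9/OP9-hDLL1 wells.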